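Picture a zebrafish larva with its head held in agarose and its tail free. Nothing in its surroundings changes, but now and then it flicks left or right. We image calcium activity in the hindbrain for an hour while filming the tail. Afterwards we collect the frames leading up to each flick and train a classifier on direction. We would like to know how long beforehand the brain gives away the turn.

Now imagine a fish whose activity just wanders between two extremes. It flicks only if it touches an extreme while a rare, independent gate is open. Its present state tells you almost nothing about the next turn. Yet look backward from the flicks and you decode perfectly at the movement, with accuracy fading toward chance over roughly three relaxation times. You have measured the signal's memory. Permuting labels won't warn you, since those selected frames really are different.

So let the clock choose your windows. Step evenly through each wait, use only earlier frames, and predict left, right or no flick within several horizons. Keep the natural proportions. Ask whether activity lowers held-out log loss, for direction and for timing separately. Only that earns a claim of prediction.

To interpret the backward curve, build our imaginary fish. Fit transitions between your recorded activity states, simulate them, add a random gate matching the flick rate, and see whether the same ramp appears. This reasoning comes from simple models, and real larvae may well carry predictive signals. The forward test is how you find out.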